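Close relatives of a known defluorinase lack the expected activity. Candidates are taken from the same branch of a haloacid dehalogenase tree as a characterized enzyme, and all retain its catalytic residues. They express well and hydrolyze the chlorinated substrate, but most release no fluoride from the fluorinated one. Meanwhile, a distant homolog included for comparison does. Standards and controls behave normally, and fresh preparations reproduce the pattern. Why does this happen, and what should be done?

Most likely, these relatives really are dechlorinases with little or no defluorinating ability. The conserved catalytic residues support both reactions, but breaking the stronger carbon-fluorine bond also depends on residues outside the active site, including the C-terminus. The two activities do not follow separate branches in this family, so close relatives can lack defluorination while a distant homolog has it.

The other possibility worth testing is that they defluorinate below your detection limit. I would proceed in this order:

1. Retest with ten times more enzyme and 10 to 50 mM substrate at pH 8 to 9, sampling at one hour and overnight against matched blanks. Fluoride that rises with time and enzyme indicates weak activity. Compare enzymes by their ratio of defluorination to dechlorination.

2. Align the positives, including the distant homolog, against the negatives without trimming the ends. Map differences onto crystal structures or predicted models, looking at the C-terminus as well as the cap domain and residues within about 8 angstroms of the substrate. The most similar pair with opposite activities is especially informative.

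3. Make reciprocal swaps at five to ten candidate positions, singly and then in combination. Also exchange roughly the last 40 residues, with and without the pocket swaps, though any gain may be weak or specific to the pair. Assay both substrates, because retained dechlorination shows that a variant still folds and works. Losing defluorination shows that a residue matters, while gaining it is much stronger evidence that you have found the determinants.

4. Choose the next candidates from across the whole family. Neither a matching pocket nor its compactness in simulations reliably predicts defluorination, so rank them with a random forest trained on aligned, full-length sequences of assayed enzymes. This is only lightly validated, so check it on withheld sequence clusters and choose for diversity if it fails. Include a few predicted negatives to test the ranking.

If these swaps fail to transfer activity, exchange cap segments or make other chimeras, since other distant residues may contribute. If you simply need a working defluorinase, develop the positives you have and screen a diverse panel directly for fluoride release. Keep the inactive relatives in your dataset, because well expressed, confirmed negatives are what make a predictive model possible.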